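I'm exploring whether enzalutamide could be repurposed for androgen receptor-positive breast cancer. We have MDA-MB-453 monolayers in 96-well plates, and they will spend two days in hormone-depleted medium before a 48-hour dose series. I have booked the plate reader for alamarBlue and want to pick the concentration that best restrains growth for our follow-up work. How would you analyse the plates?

Most people would first divide treated fluorescence by vehicle fluorescence and fit an inhibition curve. That assumes the drug leaves dye reduction per cell alone. In hormone-deprived prostate cancer monolayers, 48 hours of enzalutamide or abiraterone acetate can increase the signal with dose while DNA and ATP stay level or slip a little. An inhibitor then resembles a stimulant. The evidence is narrow and does not cover breast cells, so test your line before choosing a dose.

Set up matched wells for alamarBlue, DNA and ATP at every concentration, and look at the cells before each assay. Subtract blanks, then express each measurement as a fraction of the vehicle in hormone-depleted medium. Calculate R = relative fluorescence / relative DNA. The dye overstates cell number by 100 × (R − 1) percent.

Include drug and dye without cells, but remember that this only tests for direct interference. Choose your follow-up concentration from the DNA curve, and adopt alamarBlue alone only if R stays near one across independent runs.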